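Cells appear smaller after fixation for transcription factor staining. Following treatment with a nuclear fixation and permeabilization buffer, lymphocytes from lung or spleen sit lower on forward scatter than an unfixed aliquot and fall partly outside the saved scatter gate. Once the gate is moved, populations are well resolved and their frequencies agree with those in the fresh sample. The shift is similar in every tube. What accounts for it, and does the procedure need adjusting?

This is a normal effect of fixation and permeabilization, and the procedure does not need adjusting. Forward scatter depends on both cell size and the difference in refractive index between the cell and the surrounding fluid. The fixative crosslinks proteins and can shrink cells slightly, while the detergent extracts membrane lipids and lets buffer in, so the cells scatter less light forward. A consistent shift, with well resolved populations and frequencies matching the fresh sample, is what a working protocol looks like.

Save a separate template for fixed samples, raising the forward scatter voltage if the lymphocytes sit close to the debris, and check that the acquisition threshold is not clipping the smallest cells. Put unstained, FMO and single-stain controls through the same buffers, since fixation can also alter autofluorescence and some tandem dyes.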